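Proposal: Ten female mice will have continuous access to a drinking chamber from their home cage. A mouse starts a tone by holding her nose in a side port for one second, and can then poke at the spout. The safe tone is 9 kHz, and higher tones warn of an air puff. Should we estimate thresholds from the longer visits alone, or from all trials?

Review: With free access, I first ask whether everything counted as a trial is an attempt at the task, since averaging in unrelated activity pulls a real difference toward zero. Where entry alone triggers the tone, mice that dart through, probably without wanting water, are scored as withholding. False alarms rise, sensitivity (d′) falls, and discrimination looks poorer than it is.

Your mice, though, must ask for each tone with a sustained nose hold. One that merely runs in and out generates no trial. Selecting longer visits would discard deliberate trials, including prompt retreats from the warning tone.

Use all trials. Count withholding as a hit after a warning tone and a false alarm after the safe tone, take both rates from the same days, and find the frequency difference at which each mouse's d′ reaches 1.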